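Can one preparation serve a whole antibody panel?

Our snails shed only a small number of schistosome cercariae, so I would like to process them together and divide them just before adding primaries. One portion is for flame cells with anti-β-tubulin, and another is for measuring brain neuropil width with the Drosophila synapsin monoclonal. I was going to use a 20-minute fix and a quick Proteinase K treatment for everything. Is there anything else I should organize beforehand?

Divide them before fixation, because the neuropil portion must never meet Proteinase K. The enzyme weakens synapsin staining, most likely by digesting what the antibody recognizes. Tubulin would offer no dependable backup, since a quick digest often removes its neural signal too, even while flame cells look excellent.

For the neuropil, fix in 4% formaldehyde for 2 hours. Rinse in PBSTx (0.3% Triton X-100 in PBS), then give the animals 20 minutes in 1% SDS in PBS. Rinse again before blocking and staining. Should the brain look faint, try tyramide amplification and continue to avoid protease.

For the flame cells, your short fix is fine. Follow it with 5 minutes in PBSTx containing 2 µg/mL Proteinase K and 0.5% SDS, then 10 minutes in 4% formaldehyde.

If you can afford only one preparation, choose the synapsin one. The loss from digestion is known only qualitatively, so you cannot correct widths for it afterward. Check that the labeled neuropil is clearly outlined by DAPI-stained nuclei before measuring.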